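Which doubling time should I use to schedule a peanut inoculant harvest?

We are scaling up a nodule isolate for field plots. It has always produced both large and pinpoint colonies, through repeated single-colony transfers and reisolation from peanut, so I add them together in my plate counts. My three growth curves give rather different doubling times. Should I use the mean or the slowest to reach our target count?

Best answer: Use neither yet, because you may be counting two organisms, and the faster might not nodulate. Tightly associated bacteria can stay together through both streaking and nodules. Vortex one colony in buffer with sodium deoxycholate for five minutes at maximum speed, then plate dilutions and incubate for at least a week. No concentration is established, so try a dilute series against plain buffer and choose one both types survive. If descendants breed true and have distinct fingerprints, test each on peanut and base your harvest on new growth curves for the nodulating line or lines.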